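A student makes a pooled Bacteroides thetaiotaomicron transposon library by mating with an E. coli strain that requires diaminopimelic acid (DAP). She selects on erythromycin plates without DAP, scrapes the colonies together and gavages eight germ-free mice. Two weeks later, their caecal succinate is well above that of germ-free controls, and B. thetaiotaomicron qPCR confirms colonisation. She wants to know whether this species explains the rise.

**What else could explain it?** The E. coli donor could. It usually resists the transposon's antibiotic, can survive DAP withdrawal, and makes succinate. How often it reaches mice is unknown.

**Why are her controls insufficient?** Species-specific qPCR sees only Bacteroides, and the germ-free controls never received the library.

**What should she do before crediting Bacteroides?** She should plate the actual inoculum aerobically, with and without DAP. Even if nothing grows, she should shotgun-sequence caecal DNA alongside germ-free samples, blanks and a donor-spiked control, confirming any E. coli by donor-specific markers and culture.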